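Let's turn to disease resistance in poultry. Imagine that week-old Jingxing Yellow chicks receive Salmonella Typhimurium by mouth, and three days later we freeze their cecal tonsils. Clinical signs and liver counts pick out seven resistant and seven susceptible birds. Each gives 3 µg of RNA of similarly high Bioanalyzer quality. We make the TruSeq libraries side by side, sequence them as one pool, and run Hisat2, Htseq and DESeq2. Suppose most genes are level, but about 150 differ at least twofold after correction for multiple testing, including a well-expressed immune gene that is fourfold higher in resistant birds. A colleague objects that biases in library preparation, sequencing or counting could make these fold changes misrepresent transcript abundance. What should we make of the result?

The biases your colleague has in mind are real, but most belong to the transcript. Length, GC content, priming and mappability change how many reads a gene yields, and largely cancel when you compare that same gene between birds. To manufacture a fourfold change, a bias would have to differ about fourfold between groups for that gene. Similar RNA quality, equal input, parallel preparation and pooled sequencing leave little opportunity for that. With most genes level, DESeq2's normalisation should hold, and a well-expressed gene is far above counting noise.

One bias that could follow the birds is poorer mapping of divergent alleles. However, ordinary variation within a breed rarely loses three-quarters of a gene's reads. I would inspect the alignments if your gene belongs to a highly polymorphic family such as the MHC, but this is an unlikely explanation for the overall result.

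I would accept these as real differences in relative transcript abundance, including the roughly fourfold higher immune transcript in resistant birds. They describe whole cecal tonsil three days after infection, so they may reflect cell composition or responses to differing bacterial loads. That makes the genes sound candidates associated with resistance, with causation still to be tested.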